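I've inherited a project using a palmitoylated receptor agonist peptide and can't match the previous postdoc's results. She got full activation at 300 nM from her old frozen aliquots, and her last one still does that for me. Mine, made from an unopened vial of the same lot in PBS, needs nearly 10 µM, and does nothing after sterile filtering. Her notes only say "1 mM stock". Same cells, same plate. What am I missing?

My best bet is that she dissolved hers in DMSO or another organic solvent, and yours is mostly aggregated. Palmitoylated peptides often dissolve poorly in PBS, even when the liquid looks clear. Losing everything on filtration fits aggregates being caught, though lipidated peptides also bind membranes. Her working aliquot clears the cells and assay.

Check that aliquot first, and save some as your reference. DMSO freezes at about 18 °C, so a stock that stays solid in the fridge is a strong clue. Ask her too, if you can.

1. Test for aggregation by spinning some of your unfiltered stock at 16,000 g for ten minutes. A pellet, or lost activity in the supernatant, supports it. The fix is to dissolve fresh powder at 1 mM in anhydrous DMSO, with brief bath sonication if needed. Skip filtering and freeze single-use aliquots.
2. Adsorption during dilution may be adding to the loss. Make serial dilutions in DMSO in low-binding tubes, then add each to warm assay medium with immediate mixing. Keep DMSO constant at about 0.1%, with a vehicle control. If you need an aqueous intermediate, 0.1% fatty-acid-free BSA helps, but treat her stock identically because albumin binds palmitate.
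3. A wrong concentration or a deteriorated vial is less likely. Recheck your calculation against the vial contents, although net peptide content alone won't explain a thirtyfold gap.

Next, run her aliquot, your PBS stock and the new DMSO stock side by side from 1 nM to 10 µM, with vehicle matched as closely as you can. If the new curve overlays hers, you're done. If it doesn't, compare both by LC-MS for quantity, oxidation and loss of palmitate, and try water or the supplier's recommended solvent.

If you have no powder left, freeze-dry the unfiltered stock in its original tube and extract it with DMSO, spinning out the salts. Treat that concentration as approximate, and reorder for the definitive experiments.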